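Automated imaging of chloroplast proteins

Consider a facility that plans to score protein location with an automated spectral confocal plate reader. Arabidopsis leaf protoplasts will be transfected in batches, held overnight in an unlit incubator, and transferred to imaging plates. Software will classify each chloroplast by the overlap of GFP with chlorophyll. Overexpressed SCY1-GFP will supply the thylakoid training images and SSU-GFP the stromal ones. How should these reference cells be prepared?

Incubate the reference cells under growth chamber lights for 12 hours after transfection, in 1 ml of W5, during the donor plants' day. Overexpressed SCY1-GFP enters chloroplasts in darkness but stops short of the thylakoids. An unlit incubator would therefore give the software two stromal patterns under different names. Illumination raises this fusion's overlap with chlorophyll from almost nothing to nearly complete. The difference lies in the cells, so automation cannot correct it.

Light may provide energy for insertion, or excess fusion may overload the targeting machinery in darkness. No best intensity has been established. A facility that needs overnight runs can grow donor plants on a separate, reversed schedule of 12 hours dark and 12 hours light. Giving five hours of light after a dark night is less certain.

Unmix GFP from chlorophyll, and add an envelope reference such as TIC20-mCherry, since low overlap alone cannot separate envelope from stroma. Other proteins need not share the stall, so give each untested candidate a lit and a dark well at the same temperature. Train the thylakoid class on illuminated SCY1-GFP cells only.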